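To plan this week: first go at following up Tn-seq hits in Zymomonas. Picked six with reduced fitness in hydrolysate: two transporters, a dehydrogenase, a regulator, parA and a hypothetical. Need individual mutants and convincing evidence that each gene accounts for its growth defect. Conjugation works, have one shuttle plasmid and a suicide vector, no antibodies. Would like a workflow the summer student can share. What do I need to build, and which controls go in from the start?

I'll build six unmarked, in-frame deletions and six complementing plasmids. Each suicide construct gets 750 to 1,000 bp flanks, keeping a few codons at either end of the gene to spare its neighbors. First I need to check operon structure and whether the vector has a working counterselection. If not, marked replacements are easier to recover, though potentially polar. Each gene goes into the shuttle plasmid under its own or its operon's promoter.

The comparison for every gene is wild type with empty vector, mutant with empty vector, and complemented mutant. I'll keep two independent mutants, sequence junctions and plasmids, and confirm by internal PCR that no wild-type copy remains.

Growth assays will use plain medium and one frozen batch of hydrolysate at matched pH, at 30 °C from OD 0.05, with three biological replicates and uninoculated blanks. Convincing means both isolates show the defect and the gene rescues it. Since parA could affect general growth or resist deletion, it also gets DAPI imaging, with CRISPRi as the fallback. A plasmid copy may upset the balance of ParA and ParB, so if it doesn't rescue, I'll restore parA at its own locus before dismissing the hit. If a mutant looks normal alone, I'll compete it against wild type, which is closer to the screen.

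This week I'll design and order primers while the student finds a hydrolysate dilution that roughly halves wild-type growth rate. Then we take three genes each, with parA on my list.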